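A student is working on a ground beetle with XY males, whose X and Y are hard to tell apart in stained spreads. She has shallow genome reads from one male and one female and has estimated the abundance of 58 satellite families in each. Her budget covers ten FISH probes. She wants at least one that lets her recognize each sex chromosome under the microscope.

**1. Why shouldn't she order the ten highest male/female ratios?**

With abundances normalized to library size, R = (A_male + X + Y)/(A_female + 2X), where A is the total autosomal amount. If A = 80, X = 1 and Y = 7, a sevenfold Y enrichment gives only 1.07. Equal amounts on different arms give no bias at all. Meanwhile, a variable autosomal cluster can produce the highest ratio, with megabases of excess.

**2. How should she spend the budget?**

At least five probes should be chosen regardless of R. She should take families known from relatives' sex chromosomes, then those sharing a RepeatExplorer supercluster with ribosomal DNA, then clearly tandem families of both high and moderate abundance (roughly 0.1–0.25%). Up to five go to families with R ≥ 2, no female reads or R < 0.75, most abundant first. Rare, strongly male-biased families stay eligible because they may be Y-exclusive.

**3. How will she know the choice worked?**

The split rests on few species, so she must hybridize several beetles per sex, ideally including those sequenced, and look for consistent differences in arm, position, site number and intensity.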